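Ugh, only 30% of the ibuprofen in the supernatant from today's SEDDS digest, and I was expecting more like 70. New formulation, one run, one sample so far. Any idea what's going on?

My first suspicion is the pH or sample handling, although one sample can't rule out a real formulation effect. Ibuprofen has a pKa of about 4.5 and is mostly ionised at pH 6.5, so heavy precipitation would be surprising at a modest dose.

I'd consider these, in order:

- The pH may have been low. Check the titration log and test the electrode against fresh buffers. Digestion also continues in an uninhibited sample, acidifying it and pushing ibuprofen out of the water. Add 4-bromophenylboronic acid immediately, typically 5 µL of a 1 M methanolic stock per mL.
- The drug may be in undigested oil. A cream layer and low NaOH consumption would support this, especially with long-chain lipids. Check the pancreatin against a familiar formulation. If it is active, try less oil or more medium-chain lipid.
- The calculation or assay may be off. Check dilution factors, titrant volume and the mass of formulation actually delivered, then assay the preconcentrate and a spiked blank supernatant.
- The drug may really have precipitated. This is more likely with a high load or a cosolvent-rich vehicle. Look for crystals in the pellet under polarised light, and reduce the loading if you find them.
- If you sampled in the first minutes of digestion, you may have caught a temporary dip. In a medium-chain formulation loaded near saturation, a lipophilic acid can drop into a dense oil and then partly return over the hour. Look for oil just above the pellet.

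The quickest way to separate these is a mass balance. If you still have the tube, measure the supernatant pH, then extract the pellet and any oil separately in methanol or acetonitrile and assay them. A total well below 90% suggests a dosing, sampling or assay problem. With good recovery, you will see which phase holds the missing drug.

Before reformulating, repeat the digest in duplicate, sampling just before enzyme addition and at 5, 15, 30 and 60 minutes. Take an unspun aliquot each time as your total. A low value before the enzyme points to poor dispersion or precipitation on dilution, while a later fall implicates digestion.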